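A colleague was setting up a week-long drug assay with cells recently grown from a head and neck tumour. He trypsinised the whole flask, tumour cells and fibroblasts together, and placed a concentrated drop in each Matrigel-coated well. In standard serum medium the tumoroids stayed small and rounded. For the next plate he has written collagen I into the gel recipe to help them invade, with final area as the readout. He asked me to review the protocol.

The detail that matters is that the whole flask went in, so every dense spot contains cancer-associated fibroblasts (CAFs). Collagen I activates these cells, and their pulling can destroy the gel in about five days, before his endpoint. Contraction also reduces apparent area, which could be mistaken for drug activity. No safe collagen dose is established. He should leave it out and stimulate invasion through the medium, as follows.

1. Grow CAFs, ideally myofibroblastic and near passage four, in DMEM/F12 with 10% fetal bovine serum. At 80–90% confluence, collect the medium, centrifuge it, filter it at 0.22 µm and keep a pooled stock at −80°C.
2. Blend that stock 1:1 with complete Endothelial Cell Growth Medium 2, which provides EGF, FGF2, IGF1 and VEGF. Simply cutting serum to 2.5% in DMEM will not sustain CAFs, and endothelial medium alone loses them during expansion on plastic.
3. Coat a 96-well imaging plate with 30 µL per well of pure Matrigel at 4 mg/mL, and wait two hours.
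4. Overlay 10 µL more and inject 5,000 cells in 5 µL centrally before it sets. Keep them together, because dispersed cells grow slowly. If embedding is unnecessary, spot onto the set surface for faster growth.
5. Feed with the blend. Renewal every two to three days is a reasonable, untested default.
6. Carry untreated wells from every isolate to the endpoint. Inspect them for retraction, particularly from day five, and for fibroblasts spreading on the plate bottom.
7. Measure area and complexity, defined as perimeter²/(4π × area). A circle scores one, and irregular shapes score higher.
8. Stain for E-cadherin and vimentin to confirm that both populations remain. Double-positive cells suggest partial epithelial–mesenchymal transition and should not be counted as CAFs.

Support for these conditions is narrow and largely qualitative, so his untreated wells are an essential check. Going beyond seven days or adding irradiation would need separate validation.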